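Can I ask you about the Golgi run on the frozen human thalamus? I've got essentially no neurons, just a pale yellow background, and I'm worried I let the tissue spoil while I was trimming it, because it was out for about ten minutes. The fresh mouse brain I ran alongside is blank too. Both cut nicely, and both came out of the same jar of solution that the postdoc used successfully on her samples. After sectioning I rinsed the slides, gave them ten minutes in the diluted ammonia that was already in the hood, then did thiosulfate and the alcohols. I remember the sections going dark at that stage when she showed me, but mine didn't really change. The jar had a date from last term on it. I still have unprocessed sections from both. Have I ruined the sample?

Probably not. My best bet is that the ammonia had lost its strength, as diluted ammonia does on standing. That step turns the pale mercury deposit black, and yours never darkened. Ten minutes of trimming wouldn't do this, or explain the blank mouse.

Take a spare mouse section, rinse it in distilled water and give it ten minutes in ammonia freshly diluted from a tightly capped concentrated stock, in the hood. Use your protocol's dilution, or one part stock to three parts water. It should darken within minutes. If black neurons appear, finish with thiosulfate and the alcohols, then try one thalamus section before doing the rest.

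If it stays blank, develop one of the postdoc's spare sections in the same bath, if she has any. If hers fails too, open a new ammonia bottle. If hers works, your impregnation failed, either because the Golgi solution had aged or because the time was too short. In that case, make fresh solution and give any uncut tissue two to three weeks in the dark, testing mouse first.

Meanwhile, keep the unprocessed sections dark and out of thiosulfate, which can strip undeveloped deposit. That also makes the finished slides unlikely to recover. If only the thalamus ends up patchy, suspect its freezing or postmortem history. Unfixed frozen human tissue can also digest itself during room-temperature impregnation, so for any repeat of the thalamus, try a piece with the jar in ice water for about 30 days.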